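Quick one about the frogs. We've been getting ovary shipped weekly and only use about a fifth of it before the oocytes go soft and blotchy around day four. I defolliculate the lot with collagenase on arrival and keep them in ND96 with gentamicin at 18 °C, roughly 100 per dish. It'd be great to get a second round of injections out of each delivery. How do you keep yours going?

The best bet is to stop defolliculating everything on arrival. Oocytes generally keep better in their follicles, so digest only what you need and prepare a second batch on day three or four.

1. Cut the spare ovary into pieces of about 1 cm, rinse until clear, and discard damaged tissue. Keep a few pieces per deep dish at 14 to 16 °C in ND96 with 2.5 mM pyruvate and 50 µg/ml gentamicin, changed daily.
2. Digest gently, since excess collagenase is the likeliest cause of softening. Try 1 to 2 mg/ml in calcium-free OR2, checking from 30 minutes and stopping when about half to two thirds are free. Wash five or six times before returning them to calcium, and peel stragglers by hand.
3. Keep only 20 to 30 healthy stage V or VI oocytes per 60 mm dish. Remove casualties and change the medium daily, because dying cells take their neighbours with them.

If the medium clouds or blotchiness spreads despite sorting, suspect gentamicin-resistant bacteria and try adding 50 µg/ml tetracycline, protected from light.

On the next delivery, compare your usual digest, a shorter one and stored ovary, and test expression with a familiar cRNA. If all three fail by day four, ask the supplier about donor quality and transit temperature, and meanwhile inject both rounds early, holding the second at 14 °C to slow expression.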